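It is easy to decide that the repair enzyme APE1 cannot cut a damaged DNA site carrying a peptide. In standard buffer it barely does, although it cuts ordinary sites readily. Yet with less magnesium and slight acidity, it slowly cuts the peptide-bearing sites too, for reasons unknown. In general, identical conditions can leave one candidate much further from its best than another.

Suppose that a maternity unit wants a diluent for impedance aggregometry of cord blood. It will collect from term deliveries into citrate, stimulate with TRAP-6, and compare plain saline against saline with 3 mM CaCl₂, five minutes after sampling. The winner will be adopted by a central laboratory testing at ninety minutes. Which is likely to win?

Match the parts before predicting:

- The two kinds of DNA site correspond to the two diluents.
- The single buffer corresponds to the single testing time.
- The supposedly resistant site corresponds to a diluent rejected before it reaches its best.

The match is one of logic, so the remedy here is to vary time, with no need to adjust magnesium or acidity. As planned, the unit risks handing the central laboratory the weaker option.

The likely winner comes from knowledge of healthy adult blood. There, calcium gives the greater TRAP response after resting, but is about 30% below that value at five minutes. Plain saline is already at its full value and apparently leads. The mechanism is unknown, and newborn platelets differ, so an early saline win is only a suspicion. Split several cord samples, run both diluents at five, thirty and ninety minutes, and choose by the paired difference at ninety.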